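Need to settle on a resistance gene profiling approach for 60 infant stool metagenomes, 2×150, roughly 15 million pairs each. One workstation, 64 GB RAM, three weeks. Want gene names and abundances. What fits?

I'd map reads to the ResFinder database with KMA. It gives recognizable names for acquired resistance genes, handles near-identical alleles well, and needs only a few gigabytes of memory. All 60 samples should finish within a few days, including cleanup.

Trim with fastp, using Q20 and a 50-base minimum length, then remove human reads with Bowtie2, since the host fraction can vary considerably in infant stool. Run KMA in paired mode with -1t1 to assign each read to one reference and -ef to get fragment counts. Reasonable starting filters are 90% identity over the aligned region and 60% of the gene covered. Keep weaker hits in a separate tentative list.

For abundance, divide fragment counts by gene length in kilobases and by millions of nonhuman pairs. If you prefer copies per genome, estimate genome equivalents with MicrobeCensus. Sum close alleles into groups, such as blaTEM, because short reads from mixed strains rarely support exact allele calls. Keep the raw counts for statistics.

CARD with RGI bwt is better if you also want intrinsic resistance genes, although E. coli efflux pumps and regulators can swamp the table. AMR++ with MEGARes suits projects that include metal and biocide resistance. Assembly is worthwhile when you need complete genes or their neighbors, but it loses rare genes, so I'd reserve MEGAHIT and AMRFinderPlus for a handful of interesting samples, run one at a time.

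Spend the first two days taking three samples and any blanks through to the final table, then freeze the settings and database version and run the rest. That leaves about two weeks for analysis. Run MetaPhlAn as well, because infant resistance load often tracks Enterobacteriaceae abundance, and you will want to know whether a difference between groups simply reflects more E. coli or Klebsiella.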